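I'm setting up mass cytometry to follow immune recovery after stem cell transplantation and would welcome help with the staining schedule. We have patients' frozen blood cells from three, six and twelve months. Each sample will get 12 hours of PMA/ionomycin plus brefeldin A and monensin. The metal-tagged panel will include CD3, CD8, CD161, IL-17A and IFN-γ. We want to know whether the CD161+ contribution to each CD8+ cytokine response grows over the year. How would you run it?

The most important choice is to schedule CD161 with the cytokines, after permeabilization. Your stimulus leaves far less CD161 on the membrane, apparently because cells internalize it. A metal-tagged antibody cannot enter an intact cell any better than a fluorescent one, so surface staining would shrink the very contribution you are tracking. Choose DX12, which can bind CD161 in fixed, permeabilized cells.

1. Keep an unstimulated portion of every sample and carry it through the same procedure.
2. At harvest, label dead cells with cisplatin, then stain CD3 and CD8.
3. Fix and permeabilize using a Foxp3/transcription factor kit, and apply Fc block.
4. Incubate with metal-tagged DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in that buffer, complete your usual post-fixation, iridium labeling and final washes, and acquire.
6. Set the CD161 threshold with a permeabilized metal-minus-one sample, and inspect a CD161-negative population for nonspecific binding.
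7. For each visit and cytokine, divide the CD161+ cytokine-positive CD8+ T cell count by the whole cytokine-positive CD8+ T cell count. Describe this as surface and intracellular CD161 together.

The evidence behind this is narrow, so test your conjugate on a few healthy donors before thawing patient vials. Stain their stimulated and unstimulated cells for CD161 either before fixation or after permeabilization. For each order, divide the stimulated CD161+ frequency by the unstimulated one. The later stain should give a value closer to one. If it remains low, look at cell death and try a shorter stimulation. In unstimulated cells, a lower frequency with the later stain points to epitope damage, while a higher one suggests background or an existing internal pool.

Recovery may be incomplete, and some signal could be new protein trapped by the inhibitors. To learn which cells were CD161+ beforehand, you would need to sort them before stimulation.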